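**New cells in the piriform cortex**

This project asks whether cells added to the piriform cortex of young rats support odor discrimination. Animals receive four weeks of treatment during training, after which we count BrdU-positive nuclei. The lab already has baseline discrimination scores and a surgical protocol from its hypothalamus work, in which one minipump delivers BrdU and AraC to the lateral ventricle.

1. Give both groups daily intraperitoneal BrdU and omit it from the pump, because ventricular drugs mainly reach periventricular progenitors.
2. Pilot AraC against vehicle, because successful labeling does not establish suppression. Evidence on reach is thin, so this cortex needs its own test.
3. Calculate 1 − (mean AraC count ÷ mean vehicle count) for piriform cortex and a periventricular nucleus, which checks the pump.
4. Proceed if both decline, and check delivery and dose if neither does. If only the periventricular count declines, AraC probably misses the target, so validate local infusion or change targets.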